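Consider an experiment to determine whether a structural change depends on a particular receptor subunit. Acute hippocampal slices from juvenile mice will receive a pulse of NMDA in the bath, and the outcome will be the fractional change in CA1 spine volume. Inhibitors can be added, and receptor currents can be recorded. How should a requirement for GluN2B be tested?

An unchanged outcome excludes a subunit only if the treatment has interrupted what that subunit contributes. So work backward from the shrinking spine. Replacing the GluN2B tail with that of GluN2A largely removes shrinkage, whereas plugging the pore does not. The necessary events are agonist binding and signaling through the tail, and ion flow is dispensable.

Reduced current is thus the wrong criterion for choosing an inhibitor. Indeed, 30 µM Ro 25-6981 takes away half the current and leaves the volume loss intact. The appropriate drug is one that reproduces the structural effect of deleting GluN2B, and the GluN2B-selective competitive antagonist conantokin-G does so.

Bathe slices continuously in 2 µM conantokin-G or vehicle, beginning 40 minutes before recording. Measure baseline volumes, deliver 20 µM NMDA for 3 minutes, and follow those spines for 60 minutes. Calculate percentage loss as 100 × (1 − final volume / baseline volume). Expect about 15 with vehicle and a few with the drug. Judge GluN2B dependence from that difference.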